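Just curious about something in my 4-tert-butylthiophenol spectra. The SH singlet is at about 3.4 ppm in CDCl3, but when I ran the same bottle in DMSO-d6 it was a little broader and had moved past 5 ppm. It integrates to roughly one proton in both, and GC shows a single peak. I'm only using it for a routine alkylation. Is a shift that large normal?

Yes, that's normal for an aromatic thiol. The SH usually appears near 3.4 ppm in CDCl3 and a little above 5 ppm in DMSO-d6. DMSO is a strong hydrogen bond acceptor, so it deshields the proton much more than chloroform does. The slight broadening is expected too, usually from exchange with traces of water.

With a one-proton integral in both solvents and a single GC peak, I'd go ahead with the alkylation using the bottle as it is. Follow it in CDCl3, looking for loss of the SH and a new signal for the protons next to sulfur, around 2.9 ppm for a simple primary alkyl group or 4.1 ppm for benzyl.

DMSO slowly oxidises thiols to disulfides, so if you rerun that tube later and find the SH has shrunk, it doesn't mean your bottle has gone off.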